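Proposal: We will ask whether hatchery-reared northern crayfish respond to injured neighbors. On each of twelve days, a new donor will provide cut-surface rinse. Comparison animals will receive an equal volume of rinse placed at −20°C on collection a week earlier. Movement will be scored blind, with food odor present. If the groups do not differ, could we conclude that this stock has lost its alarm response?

Review: The comparison is informative only if a treatment has removed the activity, and that removal is never tested. Abundant signals often remain detectable after handling that is supposed to destroy them. In cell imaging, vesicle preparations treated with detergent to serve as blanks can produce nearly undiminished fluorescent spots, for reasons still unknown.

Your stored rinse may be just such a blank. Two equally alarmed groups would show no difference, and you would call responsive animals insensitive.

Promptly frozen rinse from this species can elicit alarm after about a month, even at one donor per 10 L of working solution. Its persistence is unexplained and other laboratories' findings are inconsistent, so please pilot fresh rinse, frozen rinse and water, and make water your negative control throughout. Score time moving as (after − before)/before, which active cue should push below the water value.

If the frozen rinse is active, drop the daily killing too. Pool 100 mL from each of three donors, freeze daily aliquots immediately, and dilute tenfold after thawing, using 20 mL per 10 L tank. You would need a quarter of the donors, and the donor mixture would be identical every day.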